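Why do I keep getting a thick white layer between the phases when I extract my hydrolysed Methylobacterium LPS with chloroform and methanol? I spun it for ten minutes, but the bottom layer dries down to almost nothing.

That layer is probably incompletely hydrolysed LPS or aggregated lipid A, often mixed with protein and polysaccharide. Keep it, because your missing material is likely to be in there.

Check the solvent proportions first, as that's the quickest fix. You want chloroform, methanol and water at 2:2:1.8 by volume, counting the hydrolysate as water. Collect the white layer, sonicate it in a single-phase 1:2:0.8 mixture, then add chloroform and water to restore 2:2:1.8. Use two or three times your previous volume and spin in glass at about 2,000 g for 15 minutes at room temperature. A simple emulsion should clear.

If a solid band remains, dry a little and run it on a silver-stained gel beside your starting LPS. The same bands mean hydrolysis was incomplete. Remove the solvent, sonicate the material in 1% acetic acid at about 2 mg/mL, check that the pH is near 3 and heat at 100°C for another one to two hours. If it won't disperse, try pH 4.5 acetate with 1% SDS, then dry it and wash out the detergent with acidified ethanol. Leftover SDS itself stabilises emulsions. An occasional strain resists mild acid, so if the bands still persist, try acetic acid and SDS at 2% each, then 4%, sampling hourly for up to four hours. Use the mildest treatment that clears them and confirm the spectrum by a second hydrolysis method, since stronger acid can damage lipid A.

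If the LPS bands have gone, the lipid A may be stuck there as a poorly soluble salt. Re-extract the layer cold with 0.1 M HCl as the aqueous part, which helps move it into the chloroform. Work quickly to protect labile groups, and wash the lower phase with fresh neutral upper phase before drying.

Should neither help, suspect the starting preparation. Strong Coomassie staining calls for proteinase K treatment and dialysis, while ultracentrifuging the LPS at about 100,000 g for several hours removes much of the free polysaccharide.

Bear in mind that a few milligrams of LPS may give only 0.1 mg of lipid A, which is an almost invisible film. Rinse your apparently empty tube with 100 µL of 4:1 chloroform and methanol and check it by TLC or mass spectrometry before writing it off.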